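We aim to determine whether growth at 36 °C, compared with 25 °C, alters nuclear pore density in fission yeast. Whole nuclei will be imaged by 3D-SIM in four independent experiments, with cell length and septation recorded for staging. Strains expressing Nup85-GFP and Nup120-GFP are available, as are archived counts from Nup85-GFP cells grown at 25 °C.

The primary comparison will use Nup85-GFP at both temperatures in every experiment. Assigning one strain to each temperature would confound the result, because even equally bright members of one subcomplex can give consistently different counts. Archived values will not serve as controls, since counts also vary between replicates.

In late G2 nuclei, we will detect successive brightest voxels with a spheroidal mask 320 nm wide and 625 nm deep, stopping at 25% of each nucleus's maximum. Settings will be frozen after visual review. Density will equal count divided by convex hull area. The endpoint is each 36 °C density divided by the same experiment's 25 °C mean, summarized across experiments.

Nup120-GFP will provide confirmation, with its own 25 °C baseline replicated alongside Nup85-GFP. Agreement will be judged on ratios. Because prior evidence of marker dependence has little replication, we will report the offset we observe.

Changes will be checked against background-subtracted, unreconstructed nuclear fluorescence per area for possible clustering. Any absolute count will be divided by simulated recovery and reported with its marker.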